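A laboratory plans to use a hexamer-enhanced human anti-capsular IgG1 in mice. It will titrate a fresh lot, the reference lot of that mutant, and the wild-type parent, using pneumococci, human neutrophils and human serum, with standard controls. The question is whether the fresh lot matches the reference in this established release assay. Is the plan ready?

Model answer: The test and the eventual recipient draw on different species' complement, which can distort comparisons between molecules that use it differently. A wild-type IgG1 can look nearly inactive in human serum yet work in mouse serum and protect mice, probably for this reason. The parent's curve may well exaggerate the mutant's advantage in animals here too.

However, that advantage never enters the decision. The comparison is between two lots of one molecule in the same serum, and however the parent is underrated, their agreement is unaffected. The plan is ready. Run both lots side by side in human serum, and accept the fresh one if its curve falls within the established limits.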